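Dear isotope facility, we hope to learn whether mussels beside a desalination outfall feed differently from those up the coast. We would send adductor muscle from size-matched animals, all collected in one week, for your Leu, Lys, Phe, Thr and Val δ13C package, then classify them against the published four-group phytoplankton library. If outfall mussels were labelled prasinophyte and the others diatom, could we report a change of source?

Season and body size would normally be the first objections, but your sampling controls both.

Our package, however, supplies only part of the input behind that library's published performance. Remove the variable that divides two classes and a classifier still chooses between them, on whatever slight differences remain. A small site difference of some other origin could therefore tip your mussels into opposite classes, and you would credit the outfall with replacing diatoms by prasinophytes.

Those labels alone would not support the claim. That library needs isoleucine to distinguish these two groups, though it can separate all four without lysine. Please order Ile as well, and centre cultures and mussels over the same six acids. No error rate is available for the five-acid overlap, so cross-validate the cultures on both panels and examine that pair. If the site difference persists with Ile included, report it as a change in which source the mussels resemble.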